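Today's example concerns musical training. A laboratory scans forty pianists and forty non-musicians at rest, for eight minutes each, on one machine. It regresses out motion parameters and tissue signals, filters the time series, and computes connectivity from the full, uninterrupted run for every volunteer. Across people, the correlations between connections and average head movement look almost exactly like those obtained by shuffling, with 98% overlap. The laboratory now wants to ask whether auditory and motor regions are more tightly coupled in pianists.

The standard move is to rely on that mean-motion check, and its weakness appears when frames have been scrubbed. Think about what happens then. You delete someone's worst moments, average what remains, and a restless volunteer looks calm. Their connectivity may still be noisy or biased because so much of the scan is gone. In that setting, you would also correlate connections with the number of deleted frames and the fraction kept, and revisit your cleaning or exclusions if either failed.

Now look at what this laboratory used. Connectivity came from the full run for everybody. Every jerk of the head is counted in the motion average, and every volunteer contributes eight minutes. If you made a column for frames lost, it would contain eighty zeros, and you cannot compute a correlation with a constant.

So the ordinary check is the right one here. It clears the conventional 95% mark, which indicates little widespread linear association with mean motion, though it cannot vouch for each connection. Report it and go on to compare the pianists.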